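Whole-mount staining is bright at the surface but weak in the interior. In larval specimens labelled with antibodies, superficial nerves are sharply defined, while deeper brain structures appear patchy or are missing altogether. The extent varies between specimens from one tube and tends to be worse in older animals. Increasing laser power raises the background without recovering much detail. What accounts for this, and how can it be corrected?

This pattern usually reflects poor antibody penetration. Skin and the tissues covering the brain become stronger barriers with age, and extra laser power cannot reveal structures that were never labelled.

To confirm it, cut a stained specimen across the brain and image the cut face. A bright rim around a dark core indicates a staining problem, whereas even labelling points to the optics. The causes to consider, likeliest first, are:

1. Insufficient permeabilisation. Remove the skin over the brain with fine forceps or tungsten needles after fixation, and use 0.5 to 1% Triton X-100 throughout. For intact larvae, try 0.05% trypsin-EDTA for 45 minutes on ice, or 10 µg/ml proteinase K for 20 to 40 minutes at room temperature followed by a 20 minute postfix. Titrate for each age, since digestion can destroy epitopes.

2. Overfixation. Limit 4% paraformaldehyde to 2 hours at room temperature or overnight at 4°C. Existing specimens often improve after 15 minutes at 70°C in 150 mM Tris-HCl, pH 9, although this can weaken native fluorescent proteins.

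3. Short incubations or antibody depletion. Allow three days for the primary and two for the secondary at 4°C, with 1% DMSO and gentle rocking. Keep to about ten larvae per 500 µl, as clumping increases variation within a tube. Abundant antigens may need more antibody because the surface soaks it up.

4. Light scattering. If the cut face is evenly stained, clear through graded glycerol to 80%, mount the region of interest nearest the coverslip, and use a glycerol or silicone immersion objective. Far-red dyes also perform better at depth.

For the next run, compare dissected, enzyme-treated and untreated siblings, all with the longer incubations. Include DAPI, which penetrates readily, so that crisp deep nuclei without antibody signal identify a remaining staining problem. If older animals still stain unevenly, dissect the brain out completely or stain 50 to 100 µm vibratome sections.

For large batches of zebrafish aged three days or more, you can free the brains without dissection. Fix fresh larvae overnight at 4°C in 2% trichloroacetic acid instead of paraformaldehyde, wash, digest in 1 mg/ml collagenase for 10 to 20 minutes, then wash and swirl gently until the bodies fall apart. Pilot this against paraformaldehyde controls, since native fluorescence and some antigens are lost, and recovery from older larvae is uncertain.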